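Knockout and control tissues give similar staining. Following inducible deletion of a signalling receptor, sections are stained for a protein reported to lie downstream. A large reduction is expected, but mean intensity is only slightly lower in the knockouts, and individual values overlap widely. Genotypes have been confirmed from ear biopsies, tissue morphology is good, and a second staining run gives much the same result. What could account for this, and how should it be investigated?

Incomplete deletion in the tissue is the first suspect, because ear genotyping confirms the alleles but not recombination in the relevant cells. Staining adjacent sections for the receptor is the quickest way to narrow it down.

- If the receptor remains, confirm with a recombination PCR on that tissue, then improve induction or score only receptor-negative cells.
- If it is gone and target RNA has fallen, the protein may be long-lived or the staining nonspecific. Test the antibody on target-negative tissue and titrate it below saturation. Expression induced before deletion can sometimes linger for weeks, so collecting later may not suffice. Where feasible, withhold the ligand, delete, then restore it and compare induction, checking that control staining falls and recovers.
- If it is gone and target RNA is unchanged, the pathway may be idle in controls, so compare the groups after ligand stimulation.

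If knockouts stimulated from a low baseline after deletion still match controls, the target is probably largely independent of this receptor in that tissue.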